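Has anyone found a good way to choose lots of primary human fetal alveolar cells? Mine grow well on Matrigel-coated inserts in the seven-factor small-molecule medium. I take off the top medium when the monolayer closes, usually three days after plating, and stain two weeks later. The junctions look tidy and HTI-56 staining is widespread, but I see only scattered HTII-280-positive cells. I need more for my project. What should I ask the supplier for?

Rejecting this lot now could blame the cells for a shortage caused by your schedule. The monolayer that closes first is largely type I-like. Type II cells collect above it over the next week or so, and fewer do so once the surface is exposed to air.

Plate another set and keep liquid on both sides, refreshing it every two to three days. Fix inserts on days 3, 7, 14, and 21. Divide HTII-280-positive cells by total nuclei and multiply by 100, checking counts per area to confirm a real gain. Avoid counting by SP-B or pro-SP-C, which label most of these immature cells.

Lift subsequent cultures when the curve flattens, typically after 7–14 days and at around one cell in ten. Numbers tend to fall by three weeks under liquid. Follow with 7–14 days in air to develop junctions and surfactant production. Keep your seven-factor medium, because extra submersion alone is insufficient.

Support for the exact days is thin, so include early-lifted and never-lifted inserts of equal age before judging the lot.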